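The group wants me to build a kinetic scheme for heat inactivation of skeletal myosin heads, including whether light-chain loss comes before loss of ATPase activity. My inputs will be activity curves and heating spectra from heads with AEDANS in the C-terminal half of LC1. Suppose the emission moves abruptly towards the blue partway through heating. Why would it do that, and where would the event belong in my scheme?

Heads labelled this way do show a blue step, and the free labelled chain emits about 5 nm bluer than the bound chain. What produces the step is unsettled. Release might, given that around half the light chain remains in solution after heated heavy chain is pelleted. So might burial of dye on chains that remain with the denaturing head. Large aggregates are unnecessary for the step, but soluble complexes could bury the dye too.

This matters for my arrows. The textbook reading, that blue means buried, would have me keep LC1 attached at a stage when it may be leaving. Assuming release would build in the very order of events I am meant to find.

Before fitting, I will ask for a control that has seen use on myosin heads, though no comparison with other techniques:

1. We clear unreacted dye from labelled LC1 and labelled heads, so that neither looks artificially red.
2. We measure both repeatedly before heating, with a common label site, buffer and temperature.
3. We take LC1 alone through the heating programme and compare each spectrum with that of the unheated heads.

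A free chain that is always equal or redder would eliminate release as the sole source, sending me towards burial or aggregation. One that is bluer even briefly would leave me with both candidates and no verdict.

For a dissociation arrow at that point, I would then need independent measurements placing release at the step and showing that the amount released explains the shift. Supernatant gels cannot do this job. Release and burial can happen together, and separation by spinning has to wait for the heavy chain to aggregate.

Unless that evidence arrives, I will enter the step as a thermal change around the LC1 label, compare its timing with the activity curve, and leave light-chain loss unplaced in the sequence.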